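Sixty seconds at −0.2 V between scans helps keep a platinum and nickel glucose electrode from fading. I'm interested in the proposed reason, which is that gluconate, made from the sugar, may stay stuck to the nickel until that gentle hold releases it.

I've also been reading about breast cancer cells whose response to estradiol weakens in old medium. Extra hormone doesn't rescue it, but daily replacement helps, probably by removing secreted factors. Both accounts have a system being altered by its own uncleared output.

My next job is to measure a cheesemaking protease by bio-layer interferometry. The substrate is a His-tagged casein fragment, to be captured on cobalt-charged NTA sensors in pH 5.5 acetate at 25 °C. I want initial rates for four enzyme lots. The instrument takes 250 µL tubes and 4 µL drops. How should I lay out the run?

I too have a surface that can release something, and a choice about how readily it disperses. Whatever stays near gets further chances to act. For me that's intact substrate, because acid weakens a His tag's hold on metal. If it drifts off into a tube, I'll credit every lot with too much activity.

The remedy in my reading would mislead me, though. Those systems need their output removed, while I'd like tagged protein to stay and reattach. The cut pieces, lacking tags, should leave anyway.

On Ni-NTA in high salt at pH 5.5, substrate leaches in a tube but shows essentially no net loss in a drop, probably owing to rebinding. I don't know that cobalt in my buffer will match. I'll load, wash for 60 seconds in a tube, wash for 30 seconds in a fresh drop, and replace that with 4 µL of enzyme. Buffer-only drops should run level. If so, I'll fit seconds 2 to 10, and otherwise I'll change the attachment.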